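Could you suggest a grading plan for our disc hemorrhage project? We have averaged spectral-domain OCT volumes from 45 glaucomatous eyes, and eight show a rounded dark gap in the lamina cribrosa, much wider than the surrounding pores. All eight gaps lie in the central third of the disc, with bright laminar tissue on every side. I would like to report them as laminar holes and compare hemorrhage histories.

Standard grading will serve you here. I looked first at location, because a dark band at the junction with the sclera can be produced by scleral birefringence on conventional OCT. Such a band needs polarization-independent imaging or a qualified report. Your gaps are central and surrounded by lamina, well away from that junction, and the artifact has not been shown to imitate central holes.

1. Fix your minimum diameter and depth before formal grading, so that normal pores are not counted, and apply them to all 45 eyes.
2. Require each hole to appear on consecutive B-scans and at the corresponding en face position.
3. Overlay the fundus image and trace upward from the gap. The central vessel trunk is your likeliest source of error, and darkness that starts at a vessel suggests a shadow.
4. Have two readers work without the hemorrhage records, then resolve their disagreements.

Call the qualifying gaps laminar holes and make your comparison. With eight candidate eyes, expect a wide confidence interval.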